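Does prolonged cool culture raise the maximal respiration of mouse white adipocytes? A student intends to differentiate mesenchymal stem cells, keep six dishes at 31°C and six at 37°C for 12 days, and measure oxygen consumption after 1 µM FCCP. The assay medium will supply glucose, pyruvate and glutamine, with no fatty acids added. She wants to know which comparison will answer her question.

Measure both groups at both 31°C and 37°C, and compare them within each assay temperature. The reason emerges from what a reading contains.

An FCCP rate depends on culture temperature, c, and assay temperature, a. Subtracting the rate after rotenone and antimycin gives the mitochondrial maximum, M(c, a). This correction matters because the remainder is larger in adapted cells at 31°C.

The effect of adaptation is then D(a) = M(31, a) − M(37, a). A single run could stand for both temperatures only if D were independent of a. In these cells it is not, because D(31) is positive while D(37) is about zero. Basal respiration stays about 2.5-fold higher in either assay, so the warm run alone wrongly suggests that adaptation has only used up reserve.

Both differences must therefore be measured, which takes four combinations. Titrate FCCP in each, since dose could cap M. Note also that acute cooling lowers M(37, 31), which may enlarge D(31).

If titration makes D(37) positive, adopt the new dose. Otherwise, report all four maxima with their assay temperatures.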